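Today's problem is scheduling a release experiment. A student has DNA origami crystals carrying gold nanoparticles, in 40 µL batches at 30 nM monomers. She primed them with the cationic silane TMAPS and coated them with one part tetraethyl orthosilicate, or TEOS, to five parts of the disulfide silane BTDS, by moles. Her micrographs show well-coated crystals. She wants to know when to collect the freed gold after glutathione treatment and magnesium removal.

Notice that TEOS shared the tube with BTDS. Her schedule assumes the crystals will open, and they probably won't. BTDS supplies about 91% of the pair's silicon, but that describes the feed. The smaller, faster TEOS probably builds an uncleavable network before much BTDS joins. She could sample all day and wrongly blame the gold's attachment.

So first she should coat fresh crystals without TEOS, using plenty of BTDS to offset its slow growth. She shakes each batch with 0.75 µL of TMAPS, diluted 1:9 in methanol, for 30 minutes at 4°C. She adds about 1.9 µL of undiluted BTDS, warms stepwise to room temperature over about eight hours, and shakes overnight.

Now, the evidence on blends is narrow and labs' results are mixed, so check both coatings. Incubate with and without fresh 10 mM glutathione for three hours, wash, and give at least three hours in magnesium-free Tris-acetate-EDTA, alongside bare and TEOS-coated controls. Once microscopy shows that a coating fails only after reduction, schedule collections across the magnesium removal step.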